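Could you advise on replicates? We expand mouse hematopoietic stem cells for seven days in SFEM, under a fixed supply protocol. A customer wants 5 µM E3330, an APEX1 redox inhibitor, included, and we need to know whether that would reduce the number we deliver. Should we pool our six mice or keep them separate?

An inhibitor tested where another route may sustain the outcome can look misleadingly harmless. Nerves lacking two ion channels, for instance, still release peptide under strong lidocaine stimulation, through a bypass. Similarly, albumin-containing SFEM hides stem cells' interferon-linked dependence, probably through inflammatory cytokines, so calling that pathway dispensable requires a test in polyvinyl alcohol medium.

But your question concerns delivery from a fixed SFEM process. Any compensation in the test will also operate in production, and belongs in the answer.

Stay with SFEM and keep the mice separate. Split each animal's cells between vehicle and E3330, count absolute stem cell numbers on day 7, and report the six paired ratios with a confidence interval, as the effect on yield under your protocol.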